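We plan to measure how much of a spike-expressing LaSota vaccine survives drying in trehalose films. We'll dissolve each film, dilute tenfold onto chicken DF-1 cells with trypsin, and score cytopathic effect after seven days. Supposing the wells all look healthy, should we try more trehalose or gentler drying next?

Your test asks surviving virus to do two things: infect cells and alter their appearance. Any such test loses the positives that manage only the first. Some phages, for instance, multiply on a bacterium yet never spread through agar well enough to make a plaque, and the host gets dismissed.

Healthy DF-1 wells could likewise make you abandon a good film, because these cells can show no discernible effect from LaSota vectors. HEK293 is a poor fallback, since your construct may cause only isolated rounding there even when a GFP vector reads well.

Before reformulating, titrate the dissolved films beside undried vaccine on adherent Vero in serum-free VP-SFM with glutamine. Include 1 µg/mL TPCK-trypsin, in the mocks too, and look for aggregates or monolayer disruption on days 4 and 7.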